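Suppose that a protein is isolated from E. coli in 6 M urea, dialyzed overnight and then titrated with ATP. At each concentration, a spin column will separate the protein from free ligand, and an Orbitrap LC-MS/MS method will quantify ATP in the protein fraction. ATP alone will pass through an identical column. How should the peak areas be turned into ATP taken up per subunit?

After calibration, measured ATP = net uptake + column leakage + preparation content + assay contamination.

ATP alone estimates leakage but omits the third term. Urea does not guarantee zero background: similarly refolded Synechocystis PspA can show ATP and ADP without any addition. For your protein, therefore, process an ATP-free aliquot identically, and intersperse extracted buffer blanks among the samples. Remove any contamination they reveal and repeat, eliminating the fourth term. Then subtract leakage, divide by moles of subunit, and subtract the ATP-free aliquot's content per subunit. Plot that remainder as net uptake.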